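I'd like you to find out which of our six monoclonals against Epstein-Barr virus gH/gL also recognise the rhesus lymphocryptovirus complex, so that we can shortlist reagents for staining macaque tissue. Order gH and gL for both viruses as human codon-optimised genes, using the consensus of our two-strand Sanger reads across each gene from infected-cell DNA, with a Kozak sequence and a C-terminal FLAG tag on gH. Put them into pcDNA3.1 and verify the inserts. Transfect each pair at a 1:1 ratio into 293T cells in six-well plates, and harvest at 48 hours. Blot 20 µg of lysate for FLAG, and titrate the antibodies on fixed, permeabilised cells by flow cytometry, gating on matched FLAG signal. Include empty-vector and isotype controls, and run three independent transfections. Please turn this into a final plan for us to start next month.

A positive result here will be easy to read, so my concern is whether a rhesus negative could reflect something other than a changed epitope. A sequence error seems unlikely, since a two-strand consensus avoids the mistakes of a single PCR clone and we will verify the inserts. Both genes are unspliced, so infected-cell DNA gives the right coding sequences. Codon optimisation should narrow expression differences, and matching FLAG signal handles what remains for gH.

FLAG tells me nothing directly about gL, though. If rhesus gL accumulates or pairs less well, equally bright cells could hold less assembled complex, and an antibody needing that complex would look falsely specific for EBV. I think severe failure is unlikely, because each gH has its own natural partner, both genes are optimised, and co-transfected 293T cells usually take up both plasmids. A moderate shortfall should mainly lower the titration plateau, leaving binding detectable. With viruses this closely related, I also expect some antibodies to cross-react, although I cannot count on it. Only a completely negative panel would leave me seriously doubting the antigen.

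Different efficiencies of surface transport hardly matter in permeabilised cells. The tag sits on the cytoplasmic tail, away from the ectodomain epitopes, and fixation damage should show up in the identically treated EBV cells. Tissue processing may still destroy an epitope that survives here, but that is what the shortlisted antibodies will go on to be tested for.

We will go ahead as written, ordering the four genes now so that verified plasmids are ready next month. Each of the three transfections gets the 48-hour harvest, FLAG blot and six titrations with empty-vector and isotype controls. I will shortlist antibodies that give dose-dependent rhesus staining above both controls in every run, ranked by their separation from background at matched FLAG signal.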